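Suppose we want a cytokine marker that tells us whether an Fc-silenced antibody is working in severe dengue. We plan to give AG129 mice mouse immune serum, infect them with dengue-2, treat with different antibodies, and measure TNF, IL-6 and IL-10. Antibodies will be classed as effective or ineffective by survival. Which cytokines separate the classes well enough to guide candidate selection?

Each outcome arises from virus, enhancing serum and treatment together. Write protection as P(a, s), for antibody a and serum s at a given dose. Assigning one class per antibody assumes that s makes no difference.

Yet in these mice, some antibodies fail with one mouse serum and protect with a human one. A marker trained on one serum thus inherits labels that may not hold for another. It follows that we must vary s.

Culture lets us do so cheaply. Titrate the mouse serum and two or three human sera on K562 cells. At each enhancement peak and threefold either side, calculate R = infection with 1,000 ng/mL antibody ÷ infection with serum alone, including strong and nonbinding controls. Retain antibodies with R below about 0.5 anywhere the nonbinder fails, and rank them by R and neutralization.

Since R only tentatively forecasts P, the labels must come from survival under each serum. We will therefore fit cytokines within serum, advance antibodies protective under both, and place split cases in a separate reserve class.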